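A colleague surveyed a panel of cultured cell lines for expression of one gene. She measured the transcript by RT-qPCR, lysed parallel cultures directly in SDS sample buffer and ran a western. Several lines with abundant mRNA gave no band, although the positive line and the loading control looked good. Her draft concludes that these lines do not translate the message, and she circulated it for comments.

The conclusion assumes that the buffer recovered whatever protein was present. Even 4% SDS can fall short, leaving a strong expresser visible while a weak one appears negative. Neither of her controls excludes this. She should test extraction with added salt before making any claim about synthesis.

1. Make two buffers containing 50 mM Tris-HCl pH 6.8, 4% SDS, 10% glycerol, 1 mM EDTA, 0.01% bromophenol blue and 5% β-mercaptoethanol. Include **300 mM NaCl** in one by substituting 0.6 mL of 5 M stock for water per 10 mL. Do not use KCl, which precipitates SDS.
2. Harvest exponentially growing cultures, including the positive line. Wash twice in cold PBS and divide each into equal pellets.
3. Lyse one pellet in each buffer at about 50 µL per million cells, keeping sonication and heating identical.
4. Blot equal cell equivalents on one membrane. Because salt can alter lane shape, quantify whole bands, using unsaturated exposures and normalizing to the loading control.
5. If salt consistently reveals or strengthens the band, adopt it throughout and confirm identity by knockdown. Titrate the salt and re-extract insoluble material to look for further losses. If it makes no difference, retain the original buffer and write "undetectable under the conditions tested."

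The benefit is known only qualitatively, for RGC-32, and neither its mechanism nor the best concentration is established. Her own comparison will show whether it extends to this target.

A specific new band would mean that the cells do translate some message. If protein remains disproportionately low, she should use the improved buffer for proteasome inhibition and a cycloheximide chase, including MYC as a short-lived control and finishing before cells start dying. Scarce, stable protein that fails to accumulate with the inhibitor would support reduced translation, although she would not have measured synthesis directly.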